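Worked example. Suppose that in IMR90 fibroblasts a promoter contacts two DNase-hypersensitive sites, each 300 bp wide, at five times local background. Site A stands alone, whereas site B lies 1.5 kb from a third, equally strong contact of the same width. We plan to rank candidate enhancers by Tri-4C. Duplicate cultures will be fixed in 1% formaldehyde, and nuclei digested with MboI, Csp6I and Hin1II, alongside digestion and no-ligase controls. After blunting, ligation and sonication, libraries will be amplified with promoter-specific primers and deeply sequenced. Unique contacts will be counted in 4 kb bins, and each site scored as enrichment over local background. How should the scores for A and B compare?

Digestion and no-ligase controls show that chromatin was cut and that junctions depend on ligation, while duplicates show reproducibility. If the ranking were wrong despite all three, the place to look would be the counting step, which none of them tests. Three four-base cutters give fragments of roughly 100 bp, fine enough to resolve these sites, but 4 kb bins could discard that resolution.

The size of the effect follows from the geometry, assuming a roughly flat background. The bin containing A has 300 bp at five times background and 3,700 bp at background, so its score is (1,500 + 3,700)/4,000, or 1.3. If B shares a bin with its neighbour, 600 bp is enriched and the score is (3,000 + 3,400)/4,000, or 1.6. B then shows twice the excess signal of A, although the contacts are identical in strength.

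Whether this happens depends on where the grid falls. Sites 1.5 kb apart share a 4 kb bin roughly 60% of the time. Otherwise, B and its neighbour give adjacent bins of about 1.3, resembling one broad, weak contact. A boundary passing through a site dilutes it further. Deeper sequencing only makes these distorted values more precise, and enrichments this small could be lost in ordinary variation of the local background.

As planned, A should therefore score about 1.3 and B most likely about 1.6, or about 1.3 if a boundary separates it from its neighbour. Neither score reflects the true fivefold enrichment, and any lead for B is an artefact. The same reads should be recounted in sliding windows of about 300 to 500 bp, stepped by 100 bp, with neighbouring peaks excluded from the background. Given enough unique contacts, A and B should then score equally, at about 3.4 in 500 bp windows and approaching 5 in 300 bp windows, with the third contact resolved separately.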